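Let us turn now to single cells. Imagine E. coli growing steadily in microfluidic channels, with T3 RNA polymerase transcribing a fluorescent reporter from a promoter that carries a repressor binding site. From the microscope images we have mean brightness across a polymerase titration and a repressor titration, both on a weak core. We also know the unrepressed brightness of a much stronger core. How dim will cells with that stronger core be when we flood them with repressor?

You might expect the same dimness as before, but these promoters keep a leak that extra repressor cannot remove, and it scales with drive. Drive, x, is polymerase level divided by the core's activation constant. So fit output as β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with background β, maximum α, repressor level R and a freely fitted exponent m. The weak core's plateau gives δ = (floor − β)/x. Keep the operator arrangement, and K_R, n and δ carry over. Ten times the drive then means about ten times the leak above background.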